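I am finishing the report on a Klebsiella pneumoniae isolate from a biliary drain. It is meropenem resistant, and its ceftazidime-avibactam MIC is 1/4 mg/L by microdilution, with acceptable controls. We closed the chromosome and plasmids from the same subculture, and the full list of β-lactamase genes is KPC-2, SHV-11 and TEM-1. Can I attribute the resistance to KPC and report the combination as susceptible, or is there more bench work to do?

A hurried comment that a metallo-β-lactamase cannot be excluded would misdescribe this isolate and could steer the team away from a useful drug. That warning belongs on reports where the mechanism has been inferred from susceptibility alone. Some bacteria with functioning NDM or VIM test susceptible to ceftazidime-avibactam, even by microdilution, apparently because standard broth supplies too little zinc.

For that to happen, the organism needs a gene for such an enzyme. Your finished genome includes the plasmids, comes from the culture you tested, and contains none. KPC-2 is a serine carbapenemase that avibactam inhibits, so it accounts for both results.

Go ahead with the normal report. Record the isolate as carbapenem resistant with KPC-2 detected. Report ceftazidime-avibactam as susceptible, since 1/4 mg/L is well within the breakpoint of 8/4 mg/L. Notify the treating team and infection control as you would for any carbapenemase producer. Genotype and phenotype agree, so there is no discrepancy for EDTA testing or added zinc to resolve.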